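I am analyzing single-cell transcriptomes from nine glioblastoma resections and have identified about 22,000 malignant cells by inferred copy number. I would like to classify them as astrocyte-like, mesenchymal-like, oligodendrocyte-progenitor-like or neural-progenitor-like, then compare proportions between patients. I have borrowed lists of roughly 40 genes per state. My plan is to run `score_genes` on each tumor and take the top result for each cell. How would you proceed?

The most important change is to use Adjusted Neighborhood Scoring (ANS) from the outset. `score_genes` picks controls from 25 expression bins, and the top one covers a huge range. Roughly its lower two-thirds of genes score too low, and the rest score too high. Markers often sit there, so each list acquires an offset that can exceed the real differences between your states. Several states can then collapse into one label, even if their lists never overlap.

1. Put the malignant cells from all nine tumors together. Scoring tumor by tumor would change the controls and exaggerate batch effects.
2. Sort every gene by its mean log-normalized expression in this pool.
3. Set c = 100 controls per marker. Exclude markers among the top c/2 genes, where matching is impossible. If a list becomes too short, extend it or lower c.
4. Working on one signature at a time, take its genes out of the sorted list and average the gene means in every window of c consecutive genes.
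5. Give each marker the window whose average lies nearest its own mean.
6. For every cell, compute score = mean over markers of (marker expression − mean expression of its controls).
7. Call the state with the greatest score.

Before counting, confirm that each signature averages about zero over the pool. Then plot the scores within independently derived clusters. One signature leading in all of them suggests a remaining offset.

Expect some wrong calls, since related tumor states remain hard to separate and borrowed lists may fit your patients poorly. ANS scores also depend on which cells are included, so a winning score cannot prove that a state exists in a tumor. Report the continuous scores alongside your proportions, because hard labels conceal cells that lie between states.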